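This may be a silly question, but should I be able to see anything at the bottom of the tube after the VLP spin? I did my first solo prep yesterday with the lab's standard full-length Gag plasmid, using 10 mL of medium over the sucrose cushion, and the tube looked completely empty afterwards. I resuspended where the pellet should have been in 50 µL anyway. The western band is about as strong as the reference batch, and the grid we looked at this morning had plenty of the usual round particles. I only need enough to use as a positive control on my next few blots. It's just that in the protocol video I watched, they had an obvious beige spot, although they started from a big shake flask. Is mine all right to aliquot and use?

Yes, it's fine to aliquot and use. An invisible pellet is normal from 10 mL of medium, because there is very little material and it forms a thin, clear film. The video started with far more culture, and a beige spot often includes cell debris and other protein too. Your western matches the reference and the grid shows the usual particles, which is much better evidence than seeing a pellet.

For a blot control, I would do this:

1. Mix gently and decide how much you need per lane, using the volume that gave you the good band.
2. Add reducing sample buffer to 1x and heat at 95 °C for 5 minutes. If you might want intact particles for another grid, set a few microlitres aside first.
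3. Divide it into single-use aliquots in low-binding tubes, labelled with the date and volume per lane. Diluting in 1x sample buffer to 5 to 10 µL per lane makes them easier to pipette.
4. Store them at minus 20 °C for the next few months, or minus 80 °C for longer. Keep any intact particles at minus 80 °C.
5. Warm each aliquot to redissolve the SDS and spin it briefly before loading.

Next time, mark the tube before spinning so you know where to resuspend. The pellet sits at the bottom centre in a swinging bucket, and low on the outer wall in a fixed-angle rotor. Your first solo prep worked.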